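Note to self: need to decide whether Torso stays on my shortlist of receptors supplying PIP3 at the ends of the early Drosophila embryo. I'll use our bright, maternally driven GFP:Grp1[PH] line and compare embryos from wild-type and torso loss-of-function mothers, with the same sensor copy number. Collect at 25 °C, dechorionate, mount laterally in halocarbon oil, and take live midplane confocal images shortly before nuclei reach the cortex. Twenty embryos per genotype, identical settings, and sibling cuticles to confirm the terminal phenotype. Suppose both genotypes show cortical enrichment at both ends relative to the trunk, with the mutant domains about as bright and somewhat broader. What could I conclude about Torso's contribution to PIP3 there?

Start with what makes the end of an embryo green. Some GFP is bound to PIP3, and the rest is free in the cytoplasm. Yolk excludes the free sensor, and the yolk-free layer tends to be deeper at the poles, so a midplane image could show bright caps without any local excess of lipid.

Now consider how much sensor you have. With very little, abundant PIP3 could recruit nearly all of it, and brightness would stop tracking lipid. With more, the signal should become informative. With a great deal, unbound GFP dominates and contrast falls again. A bright maternal line could well sit in that last range, and matching copy number would simply give both genotypes the same misleading background.

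Could the mutant retain Torso activity? A complete terminal cuticle phenotype would make that a lesser worry. Could you be looking too early? The response may still be building, which limits your claim to this stage, but that would not explain the caps themselves. Twenty embryos at identical settings should reveal a large difference, and 25 °C is unremarkable.

The broader domains tempt us to say that Torso confines PIP3 made by another receptor. Yet a slightly different distribution of polar cytoplasm would also widen them. Even a real loss of a thin membrane signal could hide against that thicker glowing layer. Both the brightness and the width therefore depend on something you have not shown, which is that the enrichment requires lipid binding.

Keep Torso on the shortlist, because this result alone would leave its contribution undetermined. Make one check, imaging a non-binding Grp1 point mutant at comparable expression in both genotypes, and count only membrane enrichment beyond that control as evidence of PIP3. I am confident that dropping Torso now would be premature, though only moderately inclined to think free sensor explains the caps.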